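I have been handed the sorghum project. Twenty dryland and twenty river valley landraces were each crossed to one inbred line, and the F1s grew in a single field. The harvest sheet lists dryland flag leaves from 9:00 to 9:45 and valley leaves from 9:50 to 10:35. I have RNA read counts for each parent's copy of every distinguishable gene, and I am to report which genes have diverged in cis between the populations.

My first thought is that the tester allele controls for the morning, since it shares a nucleus with the landrace allele. But that only removes influences that multiply both equally. If one copy responds more strongly to rising light or heat, the ratio moves. Over an hour and a half outdoors, more genes can shift this way than differ between populations.

So I start by plotting population against harvest order. Going by the sheet, I will see no overlap. Could an order covariate rescue this? Not reliably, because it would have to extrapolate dryland ratios into a period when only valley leaves were cut. I will look for drift within each group, though flat trends would not clear the comparison.

I must report these differences as confounded and request another harvest. We should alternate populations, ideally from adjacent pairs in randomised blocks, logging order, time, team and position. Then I can fit each gene with precision weights:

log2(landrace/tester) = population + block + team + cubic in order within team.

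Any claim of divergence waits for those samples.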